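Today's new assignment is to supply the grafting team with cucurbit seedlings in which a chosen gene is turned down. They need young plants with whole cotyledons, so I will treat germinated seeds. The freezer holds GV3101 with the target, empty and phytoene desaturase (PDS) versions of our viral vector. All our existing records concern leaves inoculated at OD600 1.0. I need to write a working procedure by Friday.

The number I must reconsider is that 1.0. These seeds will be immersed for a day, and at such long exposures a thinner suspension often silences far more plants. In bottle gourd the difference can be around fourfold. Stress from bacterial overload is a plausible explanation, though unconfirmed.

My default will be OD600 0.4. After about 24 hours of growth at 28°C with antibiotics, the cells go into 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. The stock's share of the bath is 0.4 divided by its OD600. I will soak for one day and sow, with no vacuum, nicking, surfactant or cysteine to begin with.

That default rests on little evidence, so my first run will replicate 0.2, 0.4, 0.6, 0.8 and 1.0 at one soak time. Matching empty-vector batches will help me distinguish injury from PDS bleaching. At two to three weeks, depending on species, I will score survival and true leaves, then select for usable silenced plants per starting seed. Before handover, I still need RT-qPCR on the relevant tissue at grafting age.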